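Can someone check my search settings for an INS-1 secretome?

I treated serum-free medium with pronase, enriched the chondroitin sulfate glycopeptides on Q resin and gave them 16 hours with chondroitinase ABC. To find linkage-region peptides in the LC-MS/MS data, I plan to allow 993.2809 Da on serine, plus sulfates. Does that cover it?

Nucleic acids from medium co-purify on Q resin and can inhibit chondroitinase enough that octasaccharide remnants dominate after 16 hours. Your settings would miss them. Search 993.2809 + 379.1115n + 79.9568s Da, with zero to four extra disaccharides (n) and s sulfates.

Next time, digest the desalted eluate with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate and ultrafilter before adding the lyase. The evidence is limited, so compare remnant sizes with and without nuclease.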